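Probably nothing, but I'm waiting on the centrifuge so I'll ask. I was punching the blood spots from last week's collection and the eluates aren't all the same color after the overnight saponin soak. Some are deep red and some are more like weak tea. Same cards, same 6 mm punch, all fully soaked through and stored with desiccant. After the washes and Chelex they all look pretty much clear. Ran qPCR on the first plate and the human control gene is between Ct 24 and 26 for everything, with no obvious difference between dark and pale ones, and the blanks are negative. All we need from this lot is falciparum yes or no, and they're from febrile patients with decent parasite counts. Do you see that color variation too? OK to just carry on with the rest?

Yes, carry on with the rest. That color variation is normal with dried blood spots and mostly reflects how much hemoglobin comes out during the soak. Patients differ in hemoglobin, especially febrile ones who may be anemic, and spots that dried longer or got warmer tend to give a paler, browner eluate. The DNA largely stays in the paper at that stage, so the color says little about your yield.

Your controls already answer the question. A human gene Ct of 24 to 26 across the plate, with no difference between dark and pale samples, shows consistent recovery and no sign of meaningful inhibition, and the blanks are clean. That is plenty for a falciparum yes or no at clinical parasite densities.

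Keep the protocol as it is, with a positive control and blanks on each plate. If a later sample is falciparum negative and its human Ct is about three cycles later than the rest, repeat it neat and at 1:5, then re-extract if it's still late. When you transfer the extracts, leave the Chelex beads behind, since carryover inhibits PCR.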